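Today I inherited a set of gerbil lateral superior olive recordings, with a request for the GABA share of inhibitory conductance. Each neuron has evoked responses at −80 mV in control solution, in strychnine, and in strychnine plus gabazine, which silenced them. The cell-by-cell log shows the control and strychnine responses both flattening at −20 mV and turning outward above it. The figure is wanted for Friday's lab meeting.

Each trace arises from conductance multiplied by driving force. Had the GABA-A and glycine currents reversed at different voltages, one could have been hidden, and I would need slopes from their separate current-voltage relations. Such separation is reported inconsistently, so it is worth checking in any dataset.

The log settles it. The total and the GABA current both vanish at −20 mV, so the glycine current does too. I will simply take strychnine over control at −80 mV, using the same averaging window, and plot that fraction for each neuron.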